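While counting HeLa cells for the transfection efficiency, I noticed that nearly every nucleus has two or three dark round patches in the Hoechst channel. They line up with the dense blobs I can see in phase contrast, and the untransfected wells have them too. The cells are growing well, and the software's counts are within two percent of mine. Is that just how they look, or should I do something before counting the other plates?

That's just how they look, so carry on counting. The dark patches are nucleoli, which are packed with RNA and protein but contain relatively little DNA. They therefore stain weakly with Hoechst and look dense in phase contrast. Two or three per nucleus is typical for HeLa, often with a brighter rim of chromatin around each.

Agreement within two percent of your manual count is plenty for transfection efficiency and shows that the software is coping with them. For the remaining plates:

1. Keep the same staining, exposure and analysis settings so the results are comparable.
2. Set the cutoff for a positive cell from your untransfected wells, for example at the 99th percentile of their reporter intensity.
3. Glance at the outlines in a field or two per plate. If a dimmer plate shows holes in the nuclear masks, turn on the software's option to fill holes and use it for all plates.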